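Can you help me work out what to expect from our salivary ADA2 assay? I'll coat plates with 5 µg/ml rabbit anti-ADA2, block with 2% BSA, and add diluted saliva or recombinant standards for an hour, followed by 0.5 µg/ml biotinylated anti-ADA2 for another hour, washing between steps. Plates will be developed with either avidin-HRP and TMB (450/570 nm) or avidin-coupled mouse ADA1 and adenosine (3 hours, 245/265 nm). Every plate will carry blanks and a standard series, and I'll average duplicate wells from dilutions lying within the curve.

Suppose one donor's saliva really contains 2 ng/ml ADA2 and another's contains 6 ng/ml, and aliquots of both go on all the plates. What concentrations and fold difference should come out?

You should get about 2 ng/ml and 6 ng/ml after correcting for dilution, a threefold difference, with either detection method. As a rough guide, expect each concentration to vary by 10–15% between plates.

Both formats use the same capture and detection antibodies, and differ only in how bound biotin becomes a signal. HRP produces colour from TMB, while ADA1 converts adenosine to inosine, lowering absorbance at 265 nm and raising the 245/265 ratio. The raw signals need not differ threefold, but each plate's standard curve converts them back to concentration, and you are using only dilutions within that curve.

Captured ADA2 also deaminates adenosine, so could it inflate the ADA1 readout? Its Km is roughly 2 mM, compared with tens of micromolar for ADA1, so it contributes little at the low adenosine concentrations suitable for UV reading. Any contribution also scales with captured ADA2 and is shared by active standards, so it won't meaningfully shift either donor's result or the ratio between them.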